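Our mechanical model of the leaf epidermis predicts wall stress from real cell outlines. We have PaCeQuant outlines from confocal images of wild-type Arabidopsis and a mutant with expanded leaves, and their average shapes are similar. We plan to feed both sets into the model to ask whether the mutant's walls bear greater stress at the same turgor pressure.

Predicted stress depends on geometry, so first derive what the input represents. If segmentation misses a fraction q of cells, then for any cell measure:

true mean = (1 − q) × detected mean + q × missed mean.

The exported mean is therefore wrong by q × (detected mean − missed mean). Sample size does not appear. If large, highly lobed cells are preferentially missed, a mutant rich in them supplies deceptively normal geometry, and the stress comparison inherits that error.

The missing terms must come from the raw images. With labels concealed, hand-outline all whole, well-focused cells crossing each field's diagonal. Obtain area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Since diagonals oversample big cells, compare found and missed cells within that set. Also calculate the genotype difference under each method, replicating by plant.

If misses depend on shape or the differences disagree, model the hand outlines for both genotypes, noting their size weighting. Support for this bias is narrow, so determine its extent locally. Nearly complete detection and agreement across shapes justify the automated input.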